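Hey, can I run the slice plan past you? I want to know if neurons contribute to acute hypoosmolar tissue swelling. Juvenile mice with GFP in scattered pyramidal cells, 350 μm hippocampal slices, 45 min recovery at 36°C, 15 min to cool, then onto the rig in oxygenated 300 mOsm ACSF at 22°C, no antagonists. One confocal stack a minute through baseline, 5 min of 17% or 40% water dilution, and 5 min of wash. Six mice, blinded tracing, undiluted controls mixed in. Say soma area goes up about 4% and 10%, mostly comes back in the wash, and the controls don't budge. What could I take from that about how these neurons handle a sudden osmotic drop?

A cell's volume after an osmotic drop depends on how fast water enters and how fast the cell can shed solute to oppose it. Your dilutions take the bath to about 250 and 180 mOsm, and water follows within seconds to minutes, even without aquaporins. Regulatory loss of ions and organic osmolytes is triggered by the swelling itself and generally takes minutes to tens of minutes.

That timing is why 22°C doesn't worry me. Cooling does slow transport, but for the swelling to vanish at body temperature, a neuron would have to unload something like 40% of its osmolytes as fast as the stronger dilution arrived. A roughly two- to threefold increase in transport rate is unlikely to manage that, and warming speeds water entry too. The exact percentages might shift, but I'd still expect swelling.

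So you could conclude that these pyramidal neurons swell within minutes, swell more with a larger drop, and largely recover when osmolarity is restored. Any regulation they have doesn't hold their volume steady over that window. The flat controls and recovery in the wash argue against drift or deterioration. If the somata expand evenly, your area changes correspond to roughly 6% and 15% in volume, so yes, neurons contribute to the acute tissue swelling.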